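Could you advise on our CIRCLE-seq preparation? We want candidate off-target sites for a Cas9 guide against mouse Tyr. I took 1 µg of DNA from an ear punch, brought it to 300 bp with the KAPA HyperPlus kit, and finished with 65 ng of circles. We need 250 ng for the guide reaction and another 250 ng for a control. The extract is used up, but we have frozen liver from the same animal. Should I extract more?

Circles form only from fragments that receive adapters on both ends, so the final mass reflects both the input and how well those ends ligate. When sonicated DNA gives very few circles, possibly because its ends are damaged, enzymatic fragmentation is worth trying before using more tissue. Your HyperPlus preparation was already enzymatic, however, and 65 ng from 1,000 ng is a good recovery of 6.5%. You simply started with too little, so go ahead with the liver.

1. Divide the 500 ng you need by 0.065, which gives about 7.7 µg of input. Extract around 10 µg to leave a margin.
2. Elute in EDTA-free buffer, since EDTA inhibits the fragmentation enzymes.
3. Run a short digestion time course on the new extract to confirm a 300 bp average, then prepare circles as before.
4. Cleave 250 ng in 100 µL with 90 nM each of Cas9 and guide, and sequence it alongside the control.

Check that Tyr ranks at or near the top, and confirm candidates by amplicon sequencing against wild-type DNA.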